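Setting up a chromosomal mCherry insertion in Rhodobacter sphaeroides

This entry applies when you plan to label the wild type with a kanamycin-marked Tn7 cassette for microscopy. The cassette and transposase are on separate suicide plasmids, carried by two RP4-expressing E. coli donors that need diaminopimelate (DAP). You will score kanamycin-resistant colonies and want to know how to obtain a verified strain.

Watch for empty selection plates. Triparental mating can give no colonies in wild-type R. sphaeroides, a failure established in one background. It does not mean that Tn7 is inactive. A conjugal helper restores recovery even though the donors already express RP4, and how it does so remains unresolved.

On the first attempt, include a DAP-dependent pEVS104 helper. Borrow these Novosphingobium aromaticivorans settings as a starting point. With all cultures at OD600 3, mix 1 mL recipient, 400 µL helper, 400 µL cassette donor and 200 µL transposase donor. Spin at 4,000 × g and mate for 4 hours at 30°C on antibiotic-free agar containing 300 µM DAP. Resuspend in 1 mL, spread on kanamycin without DAP and check junctions by PCR.

If colonies are still rare, mate the cassette into a recipient expressing tnsABCD from pTNS++, maintained with 25 µg/mL spectinomycin. Recovery is much better than with triparental mating. To cure integrants, streak without antibiotic, grow single colonies in antibiotic-free broth for 24 hours, plate and patch. Expect about a third to be spectinomycin-sensitive, and keep those.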